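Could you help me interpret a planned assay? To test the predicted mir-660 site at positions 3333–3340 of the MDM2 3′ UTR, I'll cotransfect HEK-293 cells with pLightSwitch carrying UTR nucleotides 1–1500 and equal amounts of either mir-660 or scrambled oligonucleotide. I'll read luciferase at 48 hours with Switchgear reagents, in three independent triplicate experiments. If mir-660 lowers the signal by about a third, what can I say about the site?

The first thing to check is what sequence the reporter presents to the microRNA. Your insert covers UTR nucleotides 1–1500, and the predicted site is at 3333–3340. If both are numbered from the start of the UTR, the construct ends about 1,800 nucleotides before the site, so mir-660 cannot bind that site in your reporter. It is worth checking the actual insert sequence in case one set of coordinates refers to the whole transcript.

A drop of a third could still be real. Mir-660 might recognise another, perhaps imperfect, site within the first 1,500 nucleotides. It might also act on the luciferase coding sequence or other transcribed vector sequence, or reduce cell number or general expression. Since pLightSwitch carries a single luciferase, you have no internal normalisation, and the scrambled oligonucleotide does not control for effects specific to the mir-660 sequence. Losing a third of the cells would probably be visible, but smaller effects could contribute. Testing both oligonucleotides on the empty vector would address this, although a clean control would only point to something in the cloned fragment.

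As planned, then, you could say that mir-660 lowers the output of a reporter carrying MDM2 UTR nucleotides 1–1500, but nothing for or against the site at 3333–3340. To test it, clone a fragment spanning the site, such as nucleotides 3100–3600, or use the full UTR, and make a matched version with three or four seed-pairing bases mutated. Run both, plus the empty vector, with mir-660 and scrambled oligonucleotide. Repression of the wild-type reporter that is lost or clearly reduced in the mutant would support direct targeting through that site.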